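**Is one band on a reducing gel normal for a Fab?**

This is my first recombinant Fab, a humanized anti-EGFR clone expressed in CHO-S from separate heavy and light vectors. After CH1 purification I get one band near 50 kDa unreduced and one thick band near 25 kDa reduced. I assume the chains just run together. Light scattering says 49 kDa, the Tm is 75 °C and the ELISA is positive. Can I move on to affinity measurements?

They often do run together, but you would also see that band if much of your protein had no light chain. Some humanized Fd chains (VH-CH1) slip past BiP quality control and are secreted as covalent homodimers, even in a co-transfection. These stick to CH1 resin and have a Fab-like size and Tm. Your ELISA could be positive from the real Fab in a mixture, while nonbinding dimer inflates your analyte concentration and makes affinity look weaker.

Before doing kinetics, ask your core for intact LC-MS with no reducing agent. Give them three targets: Fd plus light, twice Fd and twice light, each corrected for modifications and less 2 Da per disulfide.

If Fd–Fd turns up, have them separate the reduced chains and measure the calibrated molar ratio R of Fd to light. Assuming just Fab and Fd–Fd, your dimer fraction is (R−1)/(R+1), so 1.5 would mean 20%.

Then try a fivefold excess of light-chain vector. That isn't guaranteed for every clone, so confirm the new prep by mass and binding.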